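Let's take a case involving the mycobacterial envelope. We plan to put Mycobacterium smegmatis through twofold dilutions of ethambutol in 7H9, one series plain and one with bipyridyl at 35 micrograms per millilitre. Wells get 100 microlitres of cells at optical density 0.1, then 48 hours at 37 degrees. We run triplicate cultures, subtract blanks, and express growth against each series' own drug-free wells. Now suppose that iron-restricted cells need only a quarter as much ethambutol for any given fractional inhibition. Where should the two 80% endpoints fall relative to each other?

My first thought is that bipyridyl could suppress growth by itself and make ethambutol look stronger. But each series is divided by its own drug-free wells, so a proportional growth penalty cancels. Losing half the yield at every drug concentration would leave the endpoint where it was.

What does not quite cancel is the inoculum, since subtracting blanks leaves its turbidity in every well. Taking a starting density of 0.1 and rough, illustrative final densities of 1.5 without chelator and 1.0 with it, a reading of 20% of control requires about 86% and 89% inhibition of new growth, respectively. That difference is small against twofold dilution steps. It would become serious if the chelated control reached only about 0.5, when the inoculum alone would sit at the threshold. However, this is roughly 220 µM bipyridyl, needing three molecules per iron, in an iron-rich medium, so I expect substantial growth over 48 hours. The drug-free wells will show whether that holds.

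I therefore expect the 80% endpoint with bipyridyl to fall at about a quarter of the plain value, two twofold dilutions lower, subject to the usual one-well reading uncertainty.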